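When a reagent aimed at a transporter's inward-facing cysteine only halves binding, it is easy to conclude that the modified protein still half works. In fact, many copies may be untouched because the membrane keeps the reagent out. With enough detergent to open the cells, access no longer limits inhibition. An apparent ceiling on any measurement may thus be set by how much of the sample is exposed.

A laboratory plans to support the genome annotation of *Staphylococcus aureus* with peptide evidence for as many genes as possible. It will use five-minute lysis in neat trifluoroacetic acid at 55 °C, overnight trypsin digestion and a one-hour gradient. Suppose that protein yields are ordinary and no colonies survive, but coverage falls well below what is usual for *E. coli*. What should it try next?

Before blaming the gradient, ask whether the cells were fully opened. The wall may limit the acid much as the membrane limits the cysteine reagent, leaving real genes without support. That mechanism is unproven, but this treatment is known to give as little as a third of the bead-beating peptide count in *S. aureus*. The analogy does not justify simply turning up the treatment, since more than two minutes in the acid at 85 °C substantially hydrolyses proteins.

Try bead-beating next, because sterility and normal yield do not clear the lysis step. Suspend 2 OD units in 500 µL of buffered 8 M urea. Beat with 0.1 mm silica at 6.5 m/s for three 45-second cycles, with 90-second rests, and spin for five minutes at 10,000 × g. Clean up and digest the supernatant, then compare its identifications with those from an acid lysate of the same culture, at equal peptide loads and with match-between-runs off.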